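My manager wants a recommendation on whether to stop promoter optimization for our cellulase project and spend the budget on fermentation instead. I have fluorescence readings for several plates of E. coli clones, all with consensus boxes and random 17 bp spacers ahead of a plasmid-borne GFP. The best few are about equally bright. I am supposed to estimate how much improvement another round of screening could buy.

The natural first move is to fit the upper tail and predict the best of another thousand colonies. That only forecasts more survivors. Near-optimal promoters can be lost so heavily in cloning that the remaining minority shows a plateau well short of what the design might do. I need to know what sets our plateau before recommending anything.

1. I will assemble the library again beside a 15 bp spacer version and a version without boxes, with replicate reactions, identical DNA amounts and the same competent cells.
2. I will calculate survival as library colonies over control colonies. This matters most, because a deficit exceeding replicate noise suggests that our screen never saw part of the library.
3. I will sequence several dozen clones from each. Motif frequencies get compared with the boxless version, to account for oligo synthesis, and with 1/4^k, the chance of k specified bases at one position. Bright and dim clones may share an enrichment, so comparing only those is inadequate.
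4. I will remake the library with reduced translation, including our current winner recloned as a benchmark. Stronger promoters appearing only then would implicate protein burden. The same plateau would settle nothing about the true maximum, because harm from transcription would remain.
5. I will hold any overrepresented motif constant in a fresh random library and measure its effect. Even the extended −10 motif, which helps poor promoters, may dampen consensus ones and so rescue their hosts.

If the controls resemble our library in yield and composition, the tail forecast is reasonable. If they reveal selection, my memo will call our best value a lower bound and say that extra picking cannot find lethal variants. I would propose trying repression until measurement, single copy or an unrelated reporter, all unvalidated until yield and composition approach the controls. Evidence across constructs is thin, so the cellulase plasmid needs its own check before we move the budget.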